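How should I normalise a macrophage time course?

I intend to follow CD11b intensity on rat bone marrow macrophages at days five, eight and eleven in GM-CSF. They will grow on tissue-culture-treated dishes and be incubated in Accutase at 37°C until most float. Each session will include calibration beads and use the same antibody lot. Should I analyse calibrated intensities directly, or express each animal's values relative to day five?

Best answer: Cytometer drift would be most readers' first thought, and your beads cover that.

Both analyses, though, assume that the thing measured survives sample recovery equally well each time. Separations tend to spare sturdy features and erode delicate ones. When influenza proteins are purified with antibody fragments attached, weak binders possibly drop off, so real binding sites can vanish from the resulting pictures.

Your equivalent is surface CD11b passing through a digestion of variable length. If older cultures grip harder, they will spend longer in enzyme and could show a false decline. Dividing by day five would not cancel that.

Accutase cannot be assumed to preserve markers. In mouse GM-CSF macrophages, five minutes at room temperature plus ten at 37°C lowers CD11b staining, probably through cleavage, whereas ten at room temperature matches an enzyme-free harvest. Rat cells need their own check. Use ten timed minutes on the bench, then gently scrape and pool the remainder. At each age, pilot this against EDTA on ice for 15 minutes plus scraping. If the live-cell intensity ratio falls below one by more than replicate variation, shorten the digestion or use EDTA throughout. Then analyse calibrated intensities with each animal as its own block.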